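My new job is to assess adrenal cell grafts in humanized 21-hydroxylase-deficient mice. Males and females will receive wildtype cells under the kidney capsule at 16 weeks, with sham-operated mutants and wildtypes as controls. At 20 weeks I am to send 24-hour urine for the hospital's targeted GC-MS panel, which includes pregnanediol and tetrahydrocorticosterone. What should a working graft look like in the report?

My instinct says less precursor and more product. But I would be reading one animal's excretion through a list compiled for another. Whatever a gland releases is remodelled before it reaches urine, and if the remodelling differs between species, a real change can pass outside the list altogether.

Mice hydroxylate progesterone heavily, so I can't count on pregnanediol to follow it. As for tetrahydrocorticosterone, it separates genotypes in females, but is undetectable even in healthy males. A male restored completely to normal would still return a blank, and I might write off a good graft.

I need the compound known to mark mutants of both sexes: tetrahydroprogesterone with three more hydroxyls, thought to be at 6, 11 and 16. I'll ask for full scans, unidentified peaks included, and find it first in the controls, sex by sex. Calculated ions for the methyloxime-trimethylsilyl derivative are m/z 683, 652 and 562, to be backed by the full spectrum and retention index. A working graft ought to lower this peak, but its response to treatment isn't established, so I'll measure plasma progesterone in the same animals.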